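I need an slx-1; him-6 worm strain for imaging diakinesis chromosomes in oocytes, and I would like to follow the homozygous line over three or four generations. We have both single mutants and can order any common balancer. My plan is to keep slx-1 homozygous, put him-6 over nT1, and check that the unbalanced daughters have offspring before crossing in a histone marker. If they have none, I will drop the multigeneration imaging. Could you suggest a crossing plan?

Balance slx-1 over hT2 instead. Your proposed stock yields homozygotes with no viable progeny, so you would abandon an experiment you can do. From an hT2 stock, the same double mutant hatches roughly 15–20% of its eggs and breeds for several generations. The extra lethality may come from nT1 itself or from background differences between the stocks.

Outcross each mutation at least four times, then build slx-1/hT2; him-6 using GFP-marked hT2, confirming both mutations by genotyping. Pick non-green offspring of green mothers and measure hatching in about ten of their whole broods. Use this first homozygous generation for the figure, as later ones fluctuate. Grow the survivors for several generations, and repeat with a second him-6 allele to confirm that survival is real.

Report the balancer with your results, since worms made without one might hatch at another rate. Start each imaging series with plenty of mothers, because most eggs will die. Cross your histone marker into the hT2 stock, recheck that its homozygotes breed, and keep the multigeneration imaging in the project.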